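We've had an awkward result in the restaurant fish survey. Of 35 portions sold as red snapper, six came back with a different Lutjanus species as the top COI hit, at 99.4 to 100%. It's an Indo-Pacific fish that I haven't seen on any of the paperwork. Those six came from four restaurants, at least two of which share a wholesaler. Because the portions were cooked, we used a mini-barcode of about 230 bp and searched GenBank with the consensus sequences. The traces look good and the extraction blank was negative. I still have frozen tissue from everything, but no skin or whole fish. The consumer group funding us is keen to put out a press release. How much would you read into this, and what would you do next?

Treat it as a credible lead, but hold the press release. Snapper substitution is common, yet 230 bp may not separate close Lutjanus species, and GenBank contains misidentified records. Your clean traces and blank address neither problem.

- First, align your sequences with vouchered references in BOLD and the FDA's seafood barcode library, including Lutjanus campechanus and L. purpureus. If red snapper matches almost equally well, the result is unresolved. If it is several percent away, substitution is likely, even if the substitute's name remains uncertain.
- Add your top GenBank hits and build a tree from the same 230 bp. Before naming the substitute, check that those hits cluster with independent vouchers of that species and that its close relatives are represented, since even a 100% match can carry the wrong name.
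- Re-extract the six, plus two portions that matched red snapper, and try the full 650 bp barcode, which often works on cooked fish. Use the least cooked interior. If that fails, use overlapping short amplicons covering diagnostic sites.
- Have an independent laboratory confirm any result you will publicise, using untouched tissue.
- Check your country's naming rules. The FDA reserves red snapper for L. campechanus, whereas some countries allow several species, including Indo-Pacific ones.
- Ask the restaurants and wholesaler for invoices and a response, and sample the wholesaler's stock if possible, because any substitution may have happened upstream.

If it holds up, report that six of 35 sampled portions were a species not permitted under that name. DNA alone cannot show who was responsible or whether it was deliberate.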